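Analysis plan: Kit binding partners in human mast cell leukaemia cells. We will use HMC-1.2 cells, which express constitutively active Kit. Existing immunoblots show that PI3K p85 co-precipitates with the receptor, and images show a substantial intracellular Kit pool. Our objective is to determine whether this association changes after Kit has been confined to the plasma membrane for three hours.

The conventional comparison is a clathrin inhibitor against vehicle, but this confounds location with abundance. Mutant Kit appears to escape through a filipin-sensitive pathway and is depleted within about three hours, so less recovered p85 could merely reflect less receptor.

Our retention treatment will therefore be simultaneous 50 µM Pitstop 2 and 1 µg/mL filipin, maintained for three hours at 37 °C. Vehicle and both single agents will serve as controls.

Two criteria must be met before binding is analysed. Imaging must place Kit at the plasma membrane, and mature Kit in the input lysate must remain comparable to vehicle. We will quantify the upper, mature band separately from the immature band and normalise it to a cytosolic loading control. For qualifying experiments, the outcome will be co-precipitated p85 divided by precipitated Kit. The filipin arm will identify effects of cholesterol disruption.

Rescue is not established in human cells, and findings elsewhere are inconsistent. We will pilot all four arms first and draw no conclusion about location if either criterion fails.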